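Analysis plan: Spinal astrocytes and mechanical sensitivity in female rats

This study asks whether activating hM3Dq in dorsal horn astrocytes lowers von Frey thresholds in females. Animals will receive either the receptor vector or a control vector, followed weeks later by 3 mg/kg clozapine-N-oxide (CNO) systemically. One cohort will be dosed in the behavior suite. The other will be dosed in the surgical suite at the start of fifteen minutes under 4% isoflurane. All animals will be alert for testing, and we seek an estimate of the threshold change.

Rationale. The cohorts will not be pooled. Touch and movement in the first minutes of astrocyte Gq activation appear to determine whether nociceptive synapses strengthen or weaken. Anesthesia during that period can abolish later hypersensitivity, so pooling could dilute a real effect, even with vectors balanced across cohorts.

Dosing. Rats will be randomized to cohort, and both vector groups will receive CNO in each. Behavior-suite rats will be habituated, injected intraperitoneally while awake, and released immediately. Anesthetized rats will be injected through a preimplanted cannula and left untouched. Handling will be standardized and activity recorded for at least 15 minutes.

Estimation. Thresholds will be measured at baseline and at 1.5, 4.5, 24 and 48 hours. After subtracting each rat's baseline, we will calculate the following for each cohort and time:

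D = mean hM3Dq change − mean control-vector change.

The primary result is D in the awake cohort. The effect of dosing condition is D(awake) − D(anesthetized). Both will have confidence intervals, and pilot variability will determine group sizes.

Predictions. If females respond like males, D(awake) will be negative and return to about zero within two days. D(anesthetized) will stay near zero throughout. We do not predict analgesia.

Null results. A flat anesthetized cohort will not count against a role for astrocytes. We will first verify receptor expression and check for hypersensitivity in the awake cohort. In additional rats, c-Fos at 90 minutes will provide supporting evidence, with more Pax2-positive and fewer presumed excitatory neurons expected to be labeled after anesthetized dosing.

Limits. The evidence comes mainly from males, and the synaptic weakening may not occur in females. A small awake-dosed male group will therefore serve as a positive control. Our comparison cannot separate anesthetic action from lost sensory input, and its conclusions will not extend to chronic pain models.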